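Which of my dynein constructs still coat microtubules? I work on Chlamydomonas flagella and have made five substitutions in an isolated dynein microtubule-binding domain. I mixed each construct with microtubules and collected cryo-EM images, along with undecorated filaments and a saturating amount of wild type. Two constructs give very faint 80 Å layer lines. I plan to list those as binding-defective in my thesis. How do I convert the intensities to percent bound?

**Best answer:** Those intensities alone cannot give you percent bound. They scale roughly as f² × exp(−4π²σ²/80²), where f is occupancy and σ is root-mean-square axial displacement in ångströms. If a substitution lets the domain rock by 15 Å, a full coat reads as half a coat.

Measure how much protein lies outside the wall instead. Align and sum segments in real space, regardless of how decorated they look. Average along the axis and scale to the tubulin wall, keeping protofilament number and defocus matched. Integrate the outer density, M, broadly enough to catch blurred domains. Relative coverage is then C = (M − M_bare)/(M_saturated − M_bare).

If C falls within the spread of saturated replicates while the line stays faint, describe that construct as bound but disordered.

This score is not well validated, and very mobile domains can vanish from averages. Before writing "binding-defective", pellet both constructs with microtubules in your grid buffer, and include tubes without microtubules to catch protein that sediments by itself.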